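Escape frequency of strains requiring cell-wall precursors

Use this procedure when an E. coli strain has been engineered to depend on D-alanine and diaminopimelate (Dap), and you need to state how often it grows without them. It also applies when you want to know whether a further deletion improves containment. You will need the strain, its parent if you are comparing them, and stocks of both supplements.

A colony appears on a selective plate when a cell can manage without the missing precursor on that particular agar. For some of these strains, D-alanine-independent colonies are about tenfold more common on L-form-like (LFL) agar than on LB. A deletion that clearly helps on LB can also lose its clear advantage on LFL.

1. Prepare both LB and LFL, because LB alone can overstate containment. For LFL, autoclave 75.2 g/L brain-heart infusion with 20 g/L agar. Autoclave 200 g/L sucrose with 10 mM MgSO4 separately, then mix 1:1.
2. Pour each medium four ways: with 200 µg/mL D-alanine, with 50 µg/mL Dap, with both and with neither. This separates single from double escape.
3. Grow independent cultures to stationary phase, since one early mutant can dominate a single culture.
4. Wash the cells so that carried-over supplement does not feed them, and plate suitable dilutions.
5. Incubate at 37°C and recount until the numbers stop rising, because escapees can be slow.
6. Divide each selective count by the fully supplemented count on the same medium, correcting for dilution. This allows for differences in plating efficiency.
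7. If no colonies appear, record 3 ÷ viable cells plated as the 95% upper bound, since an empty plate does not establish zero.
8. Restreak several of the extra colonies on the same selective LFL and on fully supplemented LFL, giving them time. Regrowth under selection confirms escape on that medium, whatever its cause. Regrowth only with full supplementation indicates residual growth, which you exclude.
9. Report both frequencies and use the higher confirmed value for the containment claim.
10. Test persistence where the strain will be used, because even LFL may miss escapees. Keep or drop the safeguard once that result is in.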